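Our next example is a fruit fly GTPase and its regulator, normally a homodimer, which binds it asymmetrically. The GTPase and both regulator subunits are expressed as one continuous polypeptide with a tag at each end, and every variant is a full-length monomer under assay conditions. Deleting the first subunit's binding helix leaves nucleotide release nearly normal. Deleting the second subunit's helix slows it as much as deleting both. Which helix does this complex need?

A measured rate reflects every species present during the assay. When one subunit is a separate chain, deleting a partner contact can set it free to form wild-type homodimers, which may hide the defect. Here, though, both subunits belong to one chain that remains whole and monomeric. Neither can leave to find another mate.

So we read the rates directly, calculating (mutant − double deletion)/(wild type − double deletion). The first deletion gives nearly one and the second roughly zero. In this construct, stimulated release requires the second helix, and the first is dispensable.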